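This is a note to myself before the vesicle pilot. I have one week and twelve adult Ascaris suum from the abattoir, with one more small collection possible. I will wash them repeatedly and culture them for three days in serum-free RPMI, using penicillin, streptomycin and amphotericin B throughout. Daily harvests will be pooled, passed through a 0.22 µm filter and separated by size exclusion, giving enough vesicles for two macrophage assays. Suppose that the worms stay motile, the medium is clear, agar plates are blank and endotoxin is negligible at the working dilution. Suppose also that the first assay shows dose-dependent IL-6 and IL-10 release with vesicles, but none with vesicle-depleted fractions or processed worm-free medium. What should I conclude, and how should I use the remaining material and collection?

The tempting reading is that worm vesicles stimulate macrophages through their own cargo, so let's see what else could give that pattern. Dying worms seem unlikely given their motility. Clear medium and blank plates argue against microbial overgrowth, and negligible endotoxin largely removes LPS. But these worms come from a pig's intestine, and anything they bring is absent from the worm-free control. Could an organism get past every one of my precautions? It would have to survive penicillin, leave medium clear, fail to grow on ordinary agar, lack LPS and pass a 0.22 µm filter. That describes mycoplasma. It has no cell wall, often tolerates streptomycin, and is not controlled by my antifungal. It would elute early with the vesicles, and its lipoproteins stimulate macrophages through TLR2, so it could give both cytokines in proportion to dose.

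I do not know that it is present, but none of my results excludes it. I would conclude only that the particle fraction is active, without yet crediting the worms' vesicles.

I will freeze the remaining preparation and run mycoplasma PCR on a small portion and on retained medium. The last worms will get ciprofloxacin, which does not depend on a cell wall, alongside the existing drugs, at 10 µg/mL in the washes and 5 µg/mL at every medium change. Each daily harvest must test negative before pooling. The second assay will then compare old and new vesicles at matched particle numbers. Activity that persists in clean material would support a worm contribution, while activity confined to a positive original pool would point to contamination.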